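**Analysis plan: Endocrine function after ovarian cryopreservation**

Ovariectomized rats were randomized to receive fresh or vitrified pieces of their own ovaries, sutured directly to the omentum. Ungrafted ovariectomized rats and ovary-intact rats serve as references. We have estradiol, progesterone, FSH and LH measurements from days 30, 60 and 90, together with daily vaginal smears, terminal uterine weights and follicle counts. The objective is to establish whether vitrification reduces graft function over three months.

**Choice of approach.** We considered whether these endpoints can be read together as indicators of graft function. That reading can fail for granulosa and theca cells in calcium-gelled alginate, where estradiol may decline from day 40-60 despite unchanged progesterone, suppressed gonadotropins and intact, viable implants with minimal fibrosis. Such a selective loss suggests a change in the gel, perhaps calcification, before it suggests luteinization, because strontium crosslinking may avert both deposits and loss. The evidence is narrow, and laboratories differ without a known explanation: output can wane in coated omental capsules yet persist in uncoated subcutaneous beads. Anyone adapting this plan to alginate should verify estradiol weekly through day 90.

Our tissue was sutured in place without any gel. That cause is absent, so we will use a conventional analysis without crosslinker groups or mineral staining.

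**Steps.**

1. We will treat the rat as the experimental unit and plot each animal's hormones, noting cycle stage and values below the quantification limit.
2. We will confirm that the two reference groups separate as expected, which checks both the ovariectomy and the assays.
3. We will fit log estradiol with a mixed model containing group, day and their interaction, plus a random intercept for each rat. Unquantifiable values will be treated as censored.
4. The primary result will be the vitrified-to-fresh ratio of geometric means across the three visits, with its 95% confidence interval. A sensitivity analysis will account for cycle stage, since cycling grafts produce fluctuating estradiol.
5. We will model the other hormones similarly and compare time to resumed cycling, uterine weight and blinded follicle counts, applying Holm's correction to these secondary tests.
6. Lower estradiol with higher FSH and fewer follicles will be read as reduced graft function. A wide interval spanning one will be reported as inconclusive.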